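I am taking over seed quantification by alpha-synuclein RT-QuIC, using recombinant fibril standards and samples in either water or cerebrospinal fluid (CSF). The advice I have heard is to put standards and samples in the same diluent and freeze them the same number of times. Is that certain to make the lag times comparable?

Yes, it removes the handling mismatch for recombinant fibrils. That matters because, in one assay if not more, freezing them in water shortens lags, most at low doses, though they appear unchanged in CSF.

It won't make donors equivalent. CSF can accelerate or suppress seeding, and equal doses can come up hours apart between people. Nor can I assume patient seeds tolerate freezing as recombinant ones do.

I'll match the handling, add one low dose to several donors' seed-negative CSF beside water, wait for the slowest, and present between-donor quantities as rough estimates.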